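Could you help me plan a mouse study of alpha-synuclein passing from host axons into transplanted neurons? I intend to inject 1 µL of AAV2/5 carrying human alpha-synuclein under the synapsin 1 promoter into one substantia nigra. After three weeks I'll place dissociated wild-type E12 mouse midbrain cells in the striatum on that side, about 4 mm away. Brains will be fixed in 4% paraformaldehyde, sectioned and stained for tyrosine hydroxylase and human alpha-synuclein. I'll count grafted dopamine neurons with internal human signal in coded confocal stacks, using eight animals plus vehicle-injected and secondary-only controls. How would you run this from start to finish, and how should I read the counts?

The synapsin promoter would also work in grafted neurons, so vector reaching them could mimic transfer. That requires infectious particles to be available 4 mm away, three weeks after a 1 µL injection. AAV does not replicate, and free particles should have been taken up or cleared well before then, so this is an unlikely source of your signal.

Inject the vector, graft at three weeks, and perfuse at a preset time, such as four weeks later. Confirm human alpha-synuclein in the nigra and in axons around each graft. Stain controls alongside and use them to fix thresholds before decoding. Identify grafted neurons as tyrosine hydroxylase-positive cell bodies within the deposit, sample them systematically, aiming for roughly 100 per mouse, and score signal only when orthogonal views place it inside the soma.

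Report the percentage positive per mouse, with eight as your sample size. Expect puncta in a minority of cells. Counts above the controls support host-to-graft transfer, and represent the cells holding detectable human protein at fixation.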